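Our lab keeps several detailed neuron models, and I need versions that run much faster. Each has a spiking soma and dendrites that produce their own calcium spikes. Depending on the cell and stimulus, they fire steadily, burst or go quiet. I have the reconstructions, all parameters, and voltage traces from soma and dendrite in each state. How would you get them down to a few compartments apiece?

The main thing to protect is the distance between the two spike generators. Standard branch merging shortens it, and neither correcting area nor adding load puts it back. The symptom varies: Purkinje models tend to lose tonic firing, whereas neocortical pyramidal models can lose bursting. Treat each cell separately, as follows.

1. List every firing mode and the stimulus that produces it. These are your fitting targets.

2. Retain the soma, and combine the dendrites into three consecutive cylinders. For branches with radii rᵢ and lengths lᵢ, use radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ.

3. Add a long, thin coupling cylinder between the soma and that chain, with dendritic channels and passive properties. Where the model distinguishes them, use smooth-dendrite capacitance for the coupler and its neighbor, and spiny-dendrite capacitance for the outer two.

4. Calculate C as full dendritic area over reduced dendritic area, counting the coupler. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C.

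5. Spend most of your effort sweeping coupler length, recomputing C at each value. For a Purkinje cell, begin near 400 µm with a 3 µm diameter. The right length depends on axial resistivity, so tune at yours. If a Purkinje cell bursts straight away, go longer. If any cell stops bursting, search both ways, because either extreme can cause that. Accept only dimensions that preserve all your targets.

6. If extracellular potassium accumulates, divide its rate coefficient by C and tune to the tonic duration, expecting to go somewhat lower. Multiplying by C would cut tonic firing short.

7. Overlay full and reduced voltages from both regions. In a cycling Purkinje cell, look for one calcium spike per burst and none during tonic firing. Then give both versions an identical perturbation, such as gradual pump block.

This recipe rests on qualitative agreement in a single hand-tuned Purkinje model, so those checks matter. The coupler has no anatomical counterpart, so also test synaptic responses before connecting cells.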